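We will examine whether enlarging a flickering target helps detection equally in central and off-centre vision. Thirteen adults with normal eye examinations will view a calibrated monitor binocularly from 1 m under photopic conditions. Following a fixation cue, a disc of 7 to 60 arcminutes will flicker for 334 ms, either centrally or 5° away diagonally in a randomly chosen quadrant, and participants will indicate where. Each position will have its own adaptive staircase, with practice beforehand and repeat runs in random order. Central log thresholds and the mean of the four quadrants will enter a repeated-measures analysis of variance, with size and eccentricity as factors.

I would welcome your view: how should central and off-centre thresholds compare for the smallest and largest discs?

I start with how much retina each disc covers. The fovea has densely packed, small receptive fields, so even a 7 arcminute disc drives many cells well. At 5°, signals are pooled over larger areas, and the same disc fills only part of a pool. Enlarging it should therefore keep helping off-centre after the central benefit has begun to fade.

I wonder what the fixation cue does besides directing gaze. A high-contrast mark at the target's position could mask the smallest central disc while sparing the peripheral ones. To reverse the comparison, it would need to cancel a foveal advantage that I would roughly put at twofold or more. Forward masking largely fades within about 100 ms and the flicker lasts 334 ms, so that seems unlikely if the cue disappears beforehand. The short presentation and unpredictable location also leave little time to look at a peripheral disc. At 1 m, the smallest disc is about 2 mm across, which an ordinary monitor draws adequately.

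Averaging the quadrants could also conceal differences between locations. However, all four lie at the same eccentricity on the diagonals, avoiding the horizontal and vertical meridians where asymmetries are strongest. They are well clear of the blind spots, and binocular viewing largely balances nasal and temporal differences. I would expect residual differences of roughly 0.1 log unit or less, too small to overturn the comparison, so the mean is a fair summary.

I expect off-centre thresholds to be clearly higher than central thresholds at 7 arcminutes. Both should fall with size, but the off-centre threshold should fall further, leaving them similar at 60 arcminutes, possibly with a slight off-centre advantage if the flicker is fast. Enlargement should thus help more off-centre, appearing as a size by eccentricity interaction in your analysis.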